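How can an assay overlook something that is in the tube? A peptide shed by E. coli with a weakened outer membrane can almost vanish from chromatograms of acid-treated reactor samples. It probably sits inside vesicles, and it shows on a gel once detergent has dissolved the sample.

Coarse cellulose can also under-report. After the standard hour in strong acid, some remains undissolved, probably because of its tight packing. Glucose comes out low, and the other sugars' shares look too large. In both, incomplete opening appears to turn into a wrong number.

**Worked case.**

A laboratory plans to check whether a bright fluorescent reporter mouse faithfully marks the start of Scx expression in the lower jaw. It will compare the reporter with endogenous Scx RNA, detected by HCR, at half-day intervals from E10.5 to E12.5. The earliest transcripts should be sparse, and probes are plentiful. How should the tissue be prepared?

Only one of these two readouts needs a reagent delivered from outside, and a barrier penalises that one alone. The probe faces the jaw as the acid faces the powder. In fixed whole mounts, early jaw Scx goes unseen, probably for lack of access, so a faithful reporter could be rejected as premature.

Dissolving the specimen would destroy position, so date the transcript on fresh-frozen sections. Freeze the unfixed head in OCT, cut 12–20 µm sections throughout the jaw, and fix them in cold 4% paraformaldehyde for 15 minutes. Record the reporter before freezing, which may spoil its fluorescence. Require signal above no-probe controls in several embryos, and go younger if E10.5 is positive. Do not accept a blank whole mount on the strength of extra probe or labelled ribs.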